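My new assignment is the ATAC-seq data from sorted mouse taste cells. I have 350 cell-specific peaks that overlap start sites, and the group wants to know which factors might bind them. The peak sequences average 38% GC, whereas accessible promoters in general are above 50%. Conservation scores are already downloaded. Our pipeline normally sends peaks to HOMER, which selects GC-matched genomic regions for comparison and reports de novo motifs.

GC matching means I'd be comparing AT-rich peaks with equally AT-rich DNA. A real, modestly enriched AT-rich site could then fail to stand out among all the motifs searched. Changing the assay doesn't remove that problem.

After dropping recent duplicates, I'll run discovery against both the matched regions and all mouse promoters. I must disable GC normalization and oligo autonormalization in the second run, or the program will undo the contrast. I'll merge the candidates, because the general background can lose motifs too.

Some candidates will merely reflect composition, so each gets three checks, corrected for motif number. I'll compare its count with 10,000 dinucleotide-preserving shuffles, test proximal against equal adjacent upstream windows with a one-sided binomial at 0.5, and test conservation against other peak bases by one-sided rank-sum. Motifs passing everything lead the list, and the rest get position plots before rejection.

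The evidence for this comes from one promoter family, so I'll check whether my settings recover any sites already established in these cells.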